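A gene can come out of an RNA assembly in several broken pieces, and the quality score TransRate will hardly object, provided the pieces are accurate. Its rival, RSEM-EVAL, wants completeness and forgives duplication. Switch between them and your best assembler can become one of your worst.

Or think of cleaning brain scans with a program that begins from a random guess. Fix that guess and your results repeat beautifully. Let it change and the ranking of cleaning methods can flip. For different reasons, each league table depends on a choice made only once.

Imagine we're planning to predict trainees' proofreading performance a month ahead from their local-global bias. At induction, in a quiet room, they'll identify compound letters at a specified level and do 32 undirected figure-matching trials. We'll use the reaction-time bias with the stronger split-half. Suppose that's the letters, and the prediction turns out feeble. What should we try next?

Notice that we held our contest once, with one judge. Such a contest can't tell a durable advantage from one peculiar to its conditions. Split-half is our TransRate, and induction day is our fixed guess, except that restarting means calling people back. We might abandon a real relationship because we picked a fleeting score.

And directed bias is fairly fleeting. However well its halves agree, expect retest around 0.3–0.4, probably because people's states change. A longer version won't rescue it. Matching can lose on split-half and win on retest, at about 0.7, though its reaction-time result still needs replication. Halving 32 trials leaves at most eight per median, too few for a trustworthy ceiling even after correction. So try matching next, with 32 single-match and 32 free-choice trials interleaved, and give it twice, a month apart, before judging the prediction.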